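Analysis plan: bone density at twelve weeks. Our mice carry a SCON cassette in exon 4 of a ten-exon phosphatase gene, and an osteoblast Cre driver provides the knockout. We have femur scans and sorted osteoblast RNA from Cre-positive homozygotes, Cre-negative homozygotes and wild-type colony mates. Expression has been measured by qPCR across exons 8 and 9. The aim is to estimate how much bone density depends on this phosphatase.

First, quantify the junction between exon 5 and the portion of exon 4 downstream of the cassette (B) in all three groups. The cassette's donor can splice straight to exon 5, dropping B from some transcripts before Cre and, at an affected locus, essentially all afterwards. The existing assay counts those transcripts, so an impaired control could appear normal.

Both assays will be reported as 100 × 2^(−ΔΔCt) percent of wild type. A lower B junction value will be taken as support for skipping. Because alleles differ and the frequency of skipping is unknown, we will check by sequencing RT-PCR products running from exon 3 to exons 5 and 6, including minor bands.

These findings will govern the bone analysis. Knockouts will be compared with both control groups, since partly impaired Cre-negative mice could make the gene's contribution look too small. We will interpret Cre-positive cells as probably null if B is absent and skipping creates a frameshift with an early stop, confirming protein loss where possible. If B's length is divisible by three, functional protein may persist, and unchanged density would be inconclusive without a frameshifting insertion site.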